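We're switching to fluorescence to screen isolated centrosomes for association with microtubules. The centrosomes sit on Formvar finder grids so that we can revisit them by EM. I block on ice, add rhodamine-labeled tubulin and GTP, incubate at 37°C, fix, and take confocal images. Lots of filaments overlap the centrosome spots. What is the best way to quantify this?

First repeat the preparation with an extra block at 37°C, using 10% goat serum plus 1:100 protease inhibitors for 15 minutes, followed by a quick rinse before tubulin. Whichever microscope you use, Formvar blocked only on ice can grip microtubules when warm, so your overlaps may include filaments stuck to the support. Prewarming in buffer covers no sticky sites. The size of this error is unknown, so compare centrosome-free grids with no block, cold blocking, and both blocks. Once the last are nearly empty, score overlap against identically blocked, centrosome-sized beads.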